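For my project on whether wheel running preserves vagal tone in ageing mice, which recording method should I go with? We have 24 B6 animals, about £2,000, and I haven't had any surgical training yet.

I'd use non-invasive ECG through footpad electrodes in conscious mice. Telemetry is the reference method, but needs surgery and would far exceed £2,000, while anaesthesia distorts vagal tone. Borrow an amplifier if possible, since complete commercial systems will probably exceed your budget too.

1. Habituate mice to a warm platform or holder over five days.
2. Record at baseline and monthly, at a fixed time, locking wheels a few hours beforehand.
3. Allow 10 to 15 minutes to settle, then record for ten minutes at 2 kHz.
4. Report RMSSD alongside heart rate from several quiet segments, selected blind.

Handling stress can mask vagal differences, and restrained B6 mice may have too little variability to show a decline. This varies between labs, so pilot a few mice first, and try the open platform if RMSSD is only 1 to 2 ms in a holder. If your licence allows, confirm that atropine (1 mg/kg intraperitoneally) raises heart rate and lowers RMSSD.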